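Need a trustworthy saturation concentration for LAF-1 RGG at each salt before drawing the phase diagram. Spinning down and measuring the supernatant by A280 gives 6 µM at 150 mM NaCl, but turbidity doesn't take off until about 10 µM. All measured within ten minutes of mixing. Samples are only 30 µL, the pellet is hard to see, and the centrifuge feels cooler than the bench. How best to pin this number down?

I'd keep the spin-down assay but run it at one controlled temperature. LAF-1 RGG phase separates more readily in the cold, so a cool centrifuge probably pulls your value down. Turbidity tends to overestimate because it needs enough droplets to detect, so the bench value is likely between 6 and 10 µM.

Equilibrate the rotor, buffers and samples at your chosen temperature, checking a spun tube of water with a probe. In low-binding tubes, incubate for 30 minutes and spin at about 16,000 g for 10 minutes. Compare 10, 30 and 60 minute incubations once to confirm equilibrium. Point the hinge outwards so you know where the pellet is, and take only the top 10 µL, since carryover inflates the result.

Your A280 is probably only around 0.1 per centimetre, which is noisy on a NanoDrop. Use a microcuvette, scaling up if necessary, or a fluorescent protein assay calibrated with your own RGG. Add concentrated salt to the withdrawn supernatant to prevent new droplets, matching the blanks and correcting for dilution.

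The best check is to run totals of 15, 25 and 40 µM in triplicate, which should all leave the same supernatant concentration. Confirm by microscopy that droplets appear just above that value and not below it. Then repeat at each salt, raising the totals as needed, and report the mean, SD and temperature.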